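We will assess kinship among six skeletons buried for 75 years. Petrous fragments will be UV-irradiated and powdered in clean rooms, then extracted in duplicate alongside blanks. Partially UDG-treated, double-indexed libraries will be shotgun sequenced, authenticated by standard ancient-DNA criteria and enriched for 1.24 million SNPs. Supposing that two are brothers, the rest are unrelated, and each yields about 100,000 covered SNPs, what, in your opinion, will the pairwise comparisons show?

Let's start with what we actually measure. At this coverage we pick one read per SNP per person and count how often two people differ at sites covered in both. With 100,000 of 1.24 million sites each, a pair shares roughly 8,000, probably more because capture favours the same sites. Unrelated people should mismatch at roughly 0.25, depending on ancestry, and brothers at three quarters of that, about 0.19. Sampling error is around 0.005, somewhat larger with linkage, so the gap is wide. If nobody were related, all fifteen pairs would sit in one cluster.

What else could move those numbers? Modern DNA from a handler could make two samples look alike, or dilute the brothers' similarity. To create a false match, though, both reads must come from the same contaminant. At 5% contamination in each sample, that happens at only 0.25% of sites, and the brothers would still keep about 90% of their signal. We would need contamination in the tens of percent to change the call. That is unlikely with dense petrous bone, UV treatment, clean rooms, blanks and duplicate extracts. Bones this young may show only modest terminal damage, especially after partial UDG treatment, but mitochondrial and male X-chromosome contamination estimates give us checks that don't depend on it.

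So we should see one pair at about 0.75 of the unrelated mismatch rate, corresponding to a kinship coefficient near 0.25, and fourteen pairs near the baseline, with kinship around zero. Those fourteen also give us a sound normalisation. The pair will be confidently called first-degree, with both individuals male and with matching mitochondrial and compatible Y lineages. Mismatch alone cannot separate brothers from father and son, so we would use the shared maternal lineage, ages at death and, as coverage allows, variation in sharing along the chromosomes to support brothers.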